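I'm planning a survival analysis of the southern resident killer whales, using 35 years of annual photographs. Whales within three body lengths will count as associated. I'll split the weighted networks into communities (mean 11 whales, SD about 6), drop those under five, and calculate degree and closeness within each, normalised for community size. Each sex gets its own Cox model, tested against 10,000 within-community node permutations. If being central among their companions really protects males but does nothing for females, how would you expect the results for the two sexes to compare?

Let's begin with where these measures come from. Degree and closeness were developed for human networks with ties that were present or absent, and they rely on some individuals being less well connected than others. Our communities hold about eleven whales, often close relatives, and nearly everyone may be photographed with everyone else. Binary scores could then sit at their ceiling, hiding a real effect. But we have weighted networks, and a whale that constantly accompanies several others differs considerably from one that joins them occasionally. With those weights carried into degree and closeness, the ties would need to be almost uniform to erase the signal, which is unlikely.

Next, comparing scores across networks assumes that they mean the same thing at different sizes. Our communities range from five to twenty or more, so normalisation may leave some size dependence. If size also predicts survival, that could colour the raw coefficient. However, shuffling within communities keeps each community's size and set of scores, so differences between communities are retained in the null distribution. They are therefore unlikely to manufacture a significant result in females.

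Finally, a Cox model needs enough reliably dated deaths. Here the animals suit the method unusually well, since they are individually known, censused annually and essentially never disperse. Disappearance really does mean death, and 35 years should supply some dozens of deaths per sex, as a rough estimate. That can reveal a substantial effect, although a slight one could be missed.

So we expect male mortality to fall as degree and closeness rise, giving hazard ratios below one and coefficients in the protective tail of the permutation distribution. Female hazard ratios should lie near one, within their permutation distribution. The two measures will probably agree because they overlap heavily in small groups. To claim that the sexes differ, we would compare their coefficients directly.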